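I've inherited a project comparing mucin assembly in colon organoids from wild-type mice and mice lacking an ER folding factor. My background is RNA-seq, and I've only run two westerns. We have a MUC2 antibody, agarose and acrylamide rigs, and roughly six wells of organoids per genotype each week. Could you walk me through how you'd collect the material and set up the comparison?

I'd compare nonreduced MUC2 on agarose to see assembly, with a reduced aliquot for total signal. The polymers are too large for acrylamide. Spend the first week practicing on wild type.

- Differentiate both genotypes identically, for example with Wnt withdrawal and 10 µM DAPT for two to three days. Pool five wells per genotype and fix the sixth.
- Save the medium, then release organoids in cold recovery solution with 20 mM N-ethylmaleimide (NEM) to prevent disulfide scrambling. Most secreted mucus stays in the lumen.
- Lyse in about 150 µL of buffered 2% SDS with NEM and protease inhibitors. Avoid sonicating or boiling, and match loading by BCA assay.
- Split each lysate and reduce half with 100 mM DTT at 70°C for ten minutes, checking that the polymers collapse before treating that lane as the total. Reduce any pellet too, since mature and aggregated MUC2 are often insoluble.
- Run 1% agarose with 0.1% SDS. Soak the gel in 10 mM DTT for 20 minutes, then transfer to nitrocellulose by vacuum or capillary blotting.

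If both genotypes run entirely as polymer without reductant, a difference could be hidden. Partial reduction may expose it, so try a matched DTT series and compare where wild type is only partly dissociated.

Check whether your antibody recognizes precursor or mature MUC2, and whether it tolerates reduction. Stain the fixed well for MUC2 and an ER marker to distinguish retention from fewer goblet cells, and use acrylamide for BiP and knockout confirmation.

As with RNA-seq, process genotypes together and aim for lines from at least three mice each.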